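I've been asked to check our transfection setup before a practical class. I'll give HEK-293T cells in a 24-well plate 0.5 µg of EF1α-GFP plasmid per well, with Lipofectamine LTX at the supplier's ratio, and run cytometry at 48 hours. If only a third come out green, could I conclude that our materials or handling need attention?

I'd be judging from one customary dose, and a process driven past its optimum can look faulty simply because extra input provokes extra resistance. In PC-3 cells, cutting plasmid tenfold at fixed lipid raises the positive fraction, probably by easing an innate response that suppresses expression.

That explanation needs cells that can detect the DNA. Mine are HEK-293T, which barely express cGAS, STING or IFI16 and normally transfect very well at this dose. I have little reason to expect a hidden gain from using less.

So yes, a third would point to a problem in the setup. I'll use 0.5 µg as planned and, if the result is poor, check cell health, plasmid quality and complex preparation.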